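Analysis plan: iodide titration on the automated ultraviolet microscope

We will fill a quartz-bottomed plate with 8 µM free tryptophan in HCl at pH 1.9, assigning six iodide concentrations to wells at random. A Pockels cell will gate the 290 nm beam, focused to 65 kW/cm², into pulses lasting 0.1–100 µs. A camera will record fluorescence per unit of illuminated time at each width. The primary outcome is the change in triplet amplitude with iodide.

All wells will also receive 40 mM HEPES, with the pH brought to 1.9 afterward. Reading a triplet amplitude from these curves assumes that fluorescence only declines as pulses lengthen. In HCl alone, strongly excited tryptophan dims within 200–300 ns and then brightens between 0.5 and 10 µs. Triplets relax on that same timescale, so the brightening could hide part of our primary outcome. HEPES at 40 mM makes it negligible, despite being far from its usual buffering range.

Iodide-free control wells will contain acid alone, acid with 40 mM HEPES, or acid with NaCl matching the HEPES wells in ionic strength. All will be read at pH 1.9 and full irradiance.

Can we count on HEPES working? For free tryptophan at this pH and irradiance, yes. Its action probably involves faster proton exchange, but the suppression holds whether or not that explanation is right. Mixtures with iodide need their own check, so we will inspect each curve. We will fit triplet amplitudes from the HEPES wells once we have confirmed that they show no rise.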